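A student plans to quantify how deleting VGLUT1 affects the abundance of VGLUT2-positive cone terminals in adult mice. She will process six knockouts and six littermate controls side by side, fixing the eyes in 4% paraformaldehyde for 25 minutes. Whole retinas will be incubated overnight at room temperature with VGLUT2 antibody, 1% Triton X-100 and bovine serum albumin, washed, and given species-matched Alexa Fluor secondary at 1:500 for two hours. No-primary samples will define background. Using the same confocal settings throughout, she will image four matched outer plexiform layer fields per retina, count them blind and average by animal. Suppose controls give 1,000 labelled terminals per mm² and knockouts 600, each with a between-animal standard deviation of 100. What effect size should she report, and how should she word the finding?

The control density is a useful first check. Mouse retina has roughly 10,000 to 15,000 cones per mm², so 1,000 labelled terminals represents a plausible minority. Their average spacing is about 30 µm, against a terminal width of roughly 5 µm, so crowding should not limit counting.

Antibody access is the tightest step. The outer plexiform layer lies roughly 100 µm from either surface. With a rough effective diffusion coefficient of 1 to 10 µm² per second, antibody covers that distance in about ten minutes to an hour and a half, although binding slows the advance. Overnight primary incubation is ample, and two hours of secondary is less generous but workable in lightly fixed tissue treated with 1% Triton. A few hundred microlitres of secondary at 1:500 supplies several picomoles, which a sparse target is unlikely to exhaust.

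Weak staining in knockouts could still mimic loss, and no-primary samples would not reveal it. However, it would have to hide 40% of terminals consistently in one genotype across six animals processed side by side. Shared reagents make that unlikely, and deleting VGLUT1 neither alters the VGLUT2 epitope nor provides an obvious diffusion barrier. Comparable VGLUT2 labelling in ganglion cells, and remaining terminals well above background, would offer further reassurance.

She should report 400 fewer labelled terminals per mm², a 40% reduction. The standard error of the difference is about 58, giving a 95% confidence interval of approximately 270 to 530 per mm², and Cohen's d is 4. Suitable wording is: "The density of VGLUT2-immunoreactive cone terminals was 40% lower in adult VGLUT1 knockouts than in littermate controls (600 ± 100 versus 1,000 ± 100 per mm², mean ± SD, six mice per group)." This leaves open whether terminals were lost or ceased to express detectable VGLUT2.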